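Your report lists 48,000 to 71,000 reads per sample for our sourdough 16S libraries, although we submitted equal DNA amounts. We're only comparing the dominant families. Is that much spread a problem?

No, a spread of about 1.5-fold is normal. Equal DNA inputs never give identical read counts, because amplification, pooling and loading all vary a little. Even 48,000 reads is ample for sourdough, where a family at 1% would still be represented by about 480 reads.

Remove chloroplast and mitochondrial reads first, since flour can contribute many, then compare families as percentages of each sample's remaining reads. You don't need to rarefy for this. If Lactobacillaceae dominates everything, look at genus level too, as that family now includes the former Leuconostocaceae and can hide real differences between starters.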